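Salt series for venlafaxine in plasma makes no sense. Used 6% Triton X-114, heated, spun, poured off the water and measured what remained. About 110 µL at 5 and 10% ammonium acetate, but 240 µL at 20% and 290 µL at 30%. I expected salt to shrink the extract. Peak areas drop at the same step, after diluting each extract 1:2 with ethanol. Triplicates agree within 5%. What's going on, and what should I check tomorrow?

My best bet is that you're retaining salt solution underneath the extract. At 20 to 30% ammonium acetate, the surfactant can sit between two aqueous layers, probably partly because salt makes the water denser. Pouring removes only the upper one. The lower one inflates your volume, dilutes the venlafaxine and carries salt forward, all quite reproducibly.

First, multiply your existing peak areas by extract volume. Dilution alone would give about 46% and 38% of the low-salt areas. If the products are roughly constant, the venlafaxine is still there. If they fall, suspect lost extract or, with MS detection, suppression.

Tomorrow, run 10, 20 and 30% again:

- Count the layers before pouring. A trace of Sudan dye in spare tubes shows where the surfactant sits.
- If there are three, decant the top one, then slowly withdraw the bottom one with a microsyringe before measuring or adding ethanol. Re-spin warm to check for leftover water.
- If there is no lower layer, run water in place of plasma. If only plasma gives the large volume, precipitated protein is probably trapping liquid, so dilute or deproteinize first.
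- If the products fell, assay the discarded liquid and spike a finished blank extract to separate loss from suppression.

Unless higher salt clearly improves recovery, stay at 5 to 10%, where decanting should suffice. Raising the pH toward 10 is more likely to help, since venlafaxine (pKa about 9.5) is mostly charged in ammonium acetate.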